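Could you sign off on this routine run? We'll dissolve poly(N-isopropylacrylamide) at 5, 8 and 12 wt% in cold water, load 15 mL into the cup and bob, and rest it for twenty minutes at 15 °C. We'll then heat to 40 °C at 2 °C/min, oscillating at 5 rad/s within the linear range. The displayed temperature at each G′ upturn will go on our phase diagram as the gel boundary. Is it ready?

The step I'd question is treating the display as the sample's temperature during a brisk climb. An initial rest brings everything to the same temperature, but once heating starts, each component develops its own delay. A slow sample makes events look hotter, while a slower sensor makes them look colder.

Should your sensor be the slower one, your whole boundary would shift downward, and you would mark liquid conditions as gel. This can happen with fast heating in a cup and bob. The sensor explanation hasn't been tested, and results from other groups are mixed, so you need the sign and size for your own fixture.

Please make two changes. Before the main runs, take fresh portions of the 8 wt% solution through 0.2, 0.5, 1 and 2 °C/min, checking any offset with an immersed thermocouple. Choose a rate from the slow range where the onset holds still, and confirm it at the other concentrations.

Then relabel the upturn line as the pre-gel onset. At these concentrations it can lie about 1–3 °C below gelation, and ahead of clouding too. Draw the gel boundary from isothermal sweeps, at the temperatures where tan δ doesn't vary with frequency.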